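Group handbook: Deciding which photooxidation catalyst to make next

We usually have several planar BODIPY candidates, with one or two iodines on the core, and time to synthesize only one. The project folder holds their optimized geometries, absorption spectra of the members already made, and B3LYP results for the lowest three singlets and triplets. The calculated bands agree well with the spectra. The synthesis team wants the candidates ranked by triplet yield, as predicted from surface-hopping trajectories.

Validate the functional on the high-lying iodine states before predicting any yields. Agreement with absorption spectra does not test them.

1. Run ADC(2) at the ground-state geometry for about ten singlets and ten triplets. Add roots until you find each iodine's in-plane lone-pair excitations (nπ*) and the lowest excitations into C–I σ* orbitals. The low ππ* states have mutual spin–orbit couplings (SOC) of a few cm⁻¹, whereas their coupling to nπ* states reaches hundreds or more. Those partners can matter even 2 eV above S1.

2. Repeat with several functionals, including M06-2X and BHLYP. Keep the triple-zeta basis and iodine pseudopotential fixed, and use the Tamm–Dancoff approximation if the trajectories will, so that you test what you will run.

3. Match states by their orbitals, because root numbers change between methods. Tabulate energy, order, SOC and Λ = Σ c_ia² ∫|φ_i||φ_a| dr, where c_ia are normalized amplitudes for excitation from orbital i to a. Values below 0.3 suggest charge transfer, as expected for nπ* states.

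4. Discard functionals that put nπ* or σ* states far too low, then rank the remainder on singlet and triplet energies and ordering. This is the decisive step. B3LYP can underestimate nπ* energies by over 1 eV, and mixing scales roughly as (SOC/gap)², so halving a gap quadruples it. Tolerate an S1 that is 0.4 eV or more too high if necessary, and keep B3LYP for spectra.

5. Propagate enough states to include the strong partners in your table, since omitted states cannot contribute to crossing.

6. Recheck energies and SOC toward the excited-state minimum, against ADC(2) if affordable. Also bend the dye out of plane, which mixes iodine character into ππ* states and raises their SOC.

Support for this procedure is narrow, and the functional's effect on crossing times is unmeasured. Repeat close rankings with a second acceptable functional before committing to synthesis.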